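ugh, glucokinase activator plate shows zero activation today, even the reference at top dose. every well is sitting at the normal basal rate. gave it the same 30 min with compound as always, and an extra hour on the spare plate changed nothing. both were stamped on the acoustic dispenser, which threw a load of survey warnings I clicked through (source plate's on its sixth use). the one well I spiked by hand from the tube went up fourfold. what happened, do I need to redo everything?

Almost certainly the dispenser didn't transfer your compounds. The normal basal rate and fourfold activation in the hand-spiked well show that the enzyme and detection work, so you only need to restamp and rerun those plates.

After six uses, the likeliest cause is source wells drawn below their minimum working volume. Next is DMSO that has absorbed enough water to fall outside the calibration. Open the survey and transfer logs, where low volumes point to the first and low DMSO percentages to the second. If both look fine, check that the right plate type and fluid calibration were selected.

Make a fresh source plate from your stocks with dry DMSO, fill it comfortably within the working range, and spin out any bubbles. Once it surveys cleanly, stamp just a reference dilution series and assay it beside a hand-spiked well. If both activate, run the full set. If only the hand spike works, get the dispenser checked and pipette from intermediate dilutions meanwhile, matching the final DMSO.

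Mark today's plates as failed transfers so that nothing gets recorded as inactive. Look at the logs from that source plate's previous run too, as a few skipped wells could have passed for inactive compounds.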